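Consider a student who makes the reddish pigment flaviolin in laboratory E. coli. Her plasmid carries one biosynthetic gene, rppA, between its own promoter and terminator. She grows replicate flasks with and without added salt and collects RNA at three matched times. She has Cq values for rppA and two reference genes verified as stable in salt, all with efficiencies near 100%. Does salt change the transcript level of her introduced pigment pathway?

Begin by counting the genes that the conclusion has to cover. You do this because, when a pathway is encoded by an operon of several genes, stress can push some transcripts down, lift others and leave the rest alone. Extra start sites, premature stops and differing RNA lifetimes are all possible reasons. There you would need to follow each gene through time, along with the product, before speaking about the whole.

Here the count is one. Her introduced pathway consists of rppA, and she has measured it. There is no unmeasured neighbor to disagree, so the ordinary calculation is right.

For each flask and time, subtract the mean of the two reference Cq values from the rppA Cq. That is ΔCq. Now take the average ΔCq without salt and subtract the average with salt. You have the log2 fold change, where plus one means a doubling and minus one a halving. Plot it at the three times with confidence intervals, using flasks as the replicates. She can answer her question with the plates she has already run.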